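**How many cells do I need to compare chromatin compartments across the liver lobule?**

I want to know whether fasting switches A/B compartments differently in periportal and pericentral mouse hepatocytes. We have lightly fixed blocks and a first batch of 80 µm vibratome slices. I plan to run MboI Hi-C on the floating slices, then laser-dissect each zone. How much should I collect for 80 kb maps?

**Best answer:** Hi-C records contacts only where the enzyme has cut, and MboI cuts fixed liver poorly in slices thicker than about 10 µm. Collecting more from your 80 µm slices won't repair that, so recut at 8–10 µm. Blocks fixed in 1% paraformaldehyde for 4 h at 17°C give sufficiently sturdy sections. The cutoff has limited evidence behind it, so confirm on a gel that MboI produces a shorter smear. Then collect roughly 750 diploid equivalents per zone per mouse, or about 1,500 nuclear profiles, since thin sections contain partial nuclei.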